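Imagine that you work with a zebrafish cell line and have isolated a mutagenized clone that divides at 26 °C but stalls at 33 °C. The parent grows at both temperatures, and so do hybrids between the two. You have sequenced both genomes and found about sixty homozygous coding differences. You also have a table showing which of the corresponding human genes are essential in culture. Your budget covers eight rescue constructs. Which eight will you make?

The set of genes a cell needs can change with temperature. Your clone might contain a fragile essential protein, but it might also completely lack a protein that matters only in the warmth. Pick only missense changes in essential genes, and you will never test that possibility.

So keep stops, frameshifts and canonical splice changes anywhere in a gene, along with missense changes and in-frame indels. Never penalize a gene because that human table calls it dispensable.

How do you get down to eight? Stain DNA, tubulin and actin after a day at each temperature. If chromosomes fail to separate, start with segregation genes and their functional neighbors, under either explanation. Divide the remaining slots between conserved substitutions in essential genes and damaging variants regardless of essentiality.

Look for rescue by the wild-type cDNA and none by the mutant. Then knock the gene out in the parent at 26 °C, warm the cells, and test rescue again. That check matters, because the mammalian evidence is narrow and tells us nothing about frequency in fish.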